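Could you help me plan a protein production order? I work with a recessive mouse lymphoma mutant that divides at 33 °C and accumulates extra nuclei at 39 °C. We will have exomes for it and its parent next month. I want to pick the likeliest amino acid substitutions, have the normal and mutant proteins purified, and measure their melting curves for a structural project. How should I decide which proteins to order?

The causal variant in a temperature-sensitive line's exome can be one that leaves no protein at all. Mouse FM3A cells without DIAPH3 divide normally at 32 °C and become multinucleated at 39 °C, with no sharp rise at 37 °C. If your line is similar, a list of substitutions would have you purifying bystanders, so identify the gene first.

Collect homozygous variants absent from the parent, including truncations as well as missense changes. Narrow them to cell division genes of any stage, even those considered dispensable in ordinary culture. This narrowing is practical, though nobody has measured it against other rankings.

Compare each wild-type cDNA with empty vector at 33 °C and 39 °C, checking expression. If a truncated gene's cDNA rescues, blot mutant and parent grown at 33 °C with an antibody binding upstream of the truncation. A surviving fragment might be heat-labile, while no protein suggests a null. Then knock out the gene in the parent at 33 °C.

If that produces temperature sensitivity that cDNA reverses, loss is sufficient and you should cancel the order. Order proteins if rescue points to a missense product or a surviving fragment.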